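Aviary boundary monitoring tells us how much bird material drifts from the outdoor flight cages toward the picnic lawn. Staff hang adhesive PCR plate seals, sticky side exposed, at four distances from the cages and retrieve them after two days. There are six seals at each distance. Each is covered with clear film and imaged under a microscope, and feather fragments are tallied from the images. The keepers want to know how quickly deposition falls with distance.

Plate seals cause trouble as collectors when their catch is extracted for DNA metabarcoding, where they give persistent off-target PCR bands. That job calls for dry cotton gauze with DNeasy Blood & Tissue. Here the fragments are counted where they landed and nothing is amplified, so keep the seals and follow the ordinary procedure.

1. Hang all seals at the same height and orientation, because exposure affects how much lands on them.
2. Carry an extra seal into the field, open it and cover it immediately. This blank reveals debris introduced by handling.
3. Cover each exposed seal on retrieval and record the time, so that nothing is gained or lost in transit.
4. Image the same number of randomly placed fields on every seal, with distance labels hidden, to avoid favouring crowded patches.
5. Divide each tally by the imaged area and exposure time, which makes the seals comparable as fragments per square centimetre per day.
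6. Plot individual values and their means against distance. Record the wind alongside them, since another day's weather may shift the pattern.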